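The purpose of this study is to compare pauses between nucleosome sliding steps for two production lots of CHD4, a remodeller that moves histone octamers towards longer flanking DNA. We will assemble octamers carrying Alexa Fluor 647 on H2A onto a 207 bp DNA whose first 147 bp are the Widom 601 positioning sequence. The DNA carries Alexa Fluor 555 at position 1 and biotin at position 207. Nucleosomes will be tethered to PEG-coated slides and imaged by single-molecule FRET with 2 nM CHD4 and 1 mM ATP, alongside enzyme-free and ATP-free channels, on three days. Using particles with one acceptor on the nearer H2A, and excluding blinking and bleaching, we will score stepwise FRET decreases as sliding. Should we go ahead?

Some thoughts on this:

With the 601 sequence occupying the first 147 bp, we have no flanking DNA at the donor end and 60 bp at the biotin end. CHD4 should therefore move the octamer towards the biotin, pushing the labelled end out of the nucleosome and away from the nearer H2A. That gives high starting FRET followed by decreases, matching the scoring rule.

The path of the emerging DNA could complicate this if it first brought the donor closer to the acceptor. That is plausible for a dye on the farther H2A, and two acceptors would also blur the signal, but we are selecting particles with a single acceptor on the nearer copy. The signal will eventually fall out of range, limiting us to early steps, but this window is the same for both lots.

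Tethering could hinder movement towards the surface. However, 60 bp provides about 20 nm of DNA, and the first 10 to 20 bp of sliding uses only 3 to 7 nm of it. The octamer should remain clear of the anchor over the informative range, while PEG limits sticking.

FRET could also fall without sliding. Spontaneous unwrapping is generally brief and reversible, and would appear in the enzyme-free channel. Changes caused by CHD4 binding alone would appear without ATP, and blinking and bleaching are already excluded. Successive decreases that need both enzyme and ATP are therefore reasonably read as sliding. At 2 nM, some pauses may include waiting for enzyme to bind, but both lots face the same concentration and ample ATP, so the comparison remains fair. Repeating it on three days lets us judge any difference against day-to-day variation.

None of these concerns gives us a reason to change the design, and we can be fairly confident that it will report the pauses we want to compare. We should go ahead as planned.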